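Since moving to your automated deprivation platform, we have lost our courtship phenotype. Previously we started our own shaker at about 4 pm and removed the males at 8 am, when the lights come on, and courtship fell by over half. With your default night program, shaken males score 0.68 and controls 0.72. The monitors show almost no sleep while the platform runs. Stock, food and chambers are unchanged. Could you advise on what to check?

The likeliest cause is that the default night program deprives the flies for less time. Your old schedule ran for 16 hours, which can impair courtship severely, whereas a night program on a 12:12 cycle covers about 12 and can leave courtship at lights-on near normal, even when the flies barely sleep. Your monitors suggest the platform works while it runs, so I'd first set a custom program from 4 pm to 8 am.

Check these in order:

1. Compare the actual start and stop times in the run log with your old schedule, and total the sleep over the full 4 pm to 8 am window. Confirm that the platform clock matches your incubator's.
2. Look for a gap before testing. If the program stops before you collect the males, or they now wait longer for the assay, recovery sleep may erase the effect. Keep it running until collection and start recording within about 15 to 30 minutes.
3. Consider the strength of the stimulus. Your shaker may have been harsher, so part of the old effect could have been stress or fatigue. Compare climbing or walking speed after each device.
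4. Confirm that the sleep loss is real, since shaking can push a drowsy fly through the beam and register as activity. Look for rebound in spare males left in the monitors, or run a few dead flies to reveal false counts. If there is no rebound even after 16 hours, increase the pulse frequency and randomise the intervals.

The quickest way to separate these is one run with undisturbed controls, the default program, the platform from 4 pm to 8 am, and your old shaker over the same hours. Use about 25 males each, all tested just after 8 am and scored blind. If you have only one platform, run its two programs on successive nights, each with controls.

If the longer program restores the phenotype, keep it. If only the old shaker works, try 24 hours on the platform. Should that also fail despite clear rebound, the original effect probably depended on the shaking itself. To check, run the old shaker from midnight to 8 am at twice the pulse rate, so the total shaking is equal. Much better courtship than after 16 hours would implicate prolonged sleep loss instead.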